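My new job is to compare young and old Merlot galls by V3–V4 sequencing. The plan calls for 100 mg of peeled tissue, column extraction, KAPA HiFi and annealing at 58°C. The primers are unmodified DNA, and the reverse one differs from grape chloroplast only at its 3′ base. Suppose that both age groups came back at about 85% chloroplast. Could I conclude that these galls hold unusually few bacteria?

That inference assumes that the base doing the selecting survives the reaction. Whenever discrimination depends on a mispairing, anything that tidies up mispairings can abolish it while still making perfectly good product.

KAPA HiFi does such tidying. It can cut the terminal base from a primer sitting on chloroplast DNA and carry on copying. Standard primers give roughly 80–90% chloroplast from galls, so 85% is just what an ordinary gall would yield after editing. I would be calling the tissue poor in bacteria when my primer had merely lost its selectivity. I couldn't be certain of editing either, since findings conflict and unprotected mismatches sometimes hold, for no known reason.

To make the result interpretable, I need to keep the mismatch from being proofread away. I'll specify one phosphorothioate bond between the reverse primer's final two bases from the outset, with non-proofreading Taq as the alternative. I'll sequence a few extracts of each age with that primer and with standard 785R, tallying chloroplast, mitochondria and bacteria separately. Chloroplast should fall almost to zero, and only then is 30–90% bacterial reads a fair provisional expectation. If it persists, I'll recheck the alignment, protection and enzyme before interpreting anything.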